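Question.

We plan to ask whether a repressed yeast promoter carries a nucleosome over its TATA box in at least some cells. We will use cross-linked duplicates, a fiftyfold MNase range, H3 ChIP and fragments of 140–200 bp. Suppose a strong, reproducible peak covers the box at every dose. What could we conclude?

Model answer. Counting only fragments of the expected length can exclude a real but atypical class. Likewise, requiring two DNA fingerprints from Listeria innocua drops strains that give only one. In chromatin, the excluded class is fragile nucleosomes, which even light digestion cuts short, creating false impressions of depletion.

Such particles may well be missed in this experiment. But omitting them misleads when a claim rests on absent signal or a complete count, and this claim rests on signal that is present. Recovering more particles could not remove the full-length, histone-bound fragments already seen.

Read the peak in the ordinary way. Report its position from the pooled 140–200 bp fragments, and conclude that an MNase-resistant nucleosome covers the TATA box in at least some cells.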